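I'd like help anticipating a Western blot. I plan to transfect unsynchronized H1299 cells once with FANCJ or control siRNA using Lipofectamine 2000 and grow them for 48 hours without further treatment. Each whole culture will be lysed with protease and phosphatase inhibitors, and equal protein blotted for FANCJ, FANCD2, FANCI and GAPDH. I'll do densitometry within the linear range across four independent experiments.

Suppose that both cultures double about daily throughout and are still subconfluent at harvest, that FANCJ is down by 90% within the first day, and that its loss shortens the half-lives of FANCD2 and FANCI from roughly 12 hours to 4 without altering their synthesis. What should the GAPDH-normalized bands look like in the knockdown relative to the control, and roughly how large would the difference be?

With synthesis unchanged, a threefold shorter half-life suggests bands one-third as strong. Growth also dilutes protein, though, so removal scales as 1/12 + 1/24 in controls and 1/4 + 1/24 after knockdown, giving a ratio of about 0.43. The day or more following depletion is ample to reach that level.

Cell-cycle arrest could muddy this by changing the mixture of phases in the lysate, but both cultures keep doubling daily and remain subconfluent, so there is no appreciable arrest here.

The reduction therefore holds. Expect normalized FANCD2 and FANCI at roughly 40–45% of control, with FANCJ near 10% and GAPDH itself unchanged.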